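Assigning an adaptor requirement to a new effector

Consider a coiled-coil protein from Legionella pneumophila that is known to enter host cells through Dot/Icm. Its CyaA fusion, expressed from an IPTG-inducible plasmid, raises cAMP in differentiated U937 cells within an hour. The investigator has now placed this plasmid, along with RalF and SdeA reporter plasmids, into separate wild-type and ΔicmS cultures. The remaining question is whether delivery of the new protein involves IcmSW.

Harvest both strains in late exponential phase, while immunoblots show that the mutant retains normal amounts of the coupling protein DotL. To meet this deadline, begin the induction, lasting about 2.5 hours, in early exponential phase. Secretion is already operational in these dividing cells.

The customary wait for motile cultures allows ClpAP to degrade DotL in the mutant alone. Even perfectly synchronized strains then differ in general export capacity, which mimics an adaptor requirement. Interpret the new protein only when the mutant delivers adaptor-independent RalF normally and adaptor-dependent SdeA poorly.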